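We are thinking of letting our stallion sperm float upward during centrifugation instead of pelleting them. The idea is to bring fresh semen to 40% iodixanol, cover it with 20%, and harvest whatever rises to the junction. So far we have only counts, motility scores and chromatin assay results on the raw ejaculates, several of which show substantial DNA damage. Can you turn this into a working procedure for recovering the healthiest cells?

Flotation will select healthy cells only if the medium is too light to lift the unhealthy ones. At 40%, dead and DNA-fragmented sperm rise too and join your harvest. Suspend the semen at 30% instead (1.163 g/ml), and let 40% serve purely as a cushion to catch what sinks.

Mix 0.5 ml of gel-free semen with 0.5 ml of warm extender, then add 1 ml of 60% iodixanol. Lay this on 2 ml of 40% and cover it with 2 ml of 20%, using isotonic buffer for both dilutions. After 20 minutes at 1,000 × g and room temperature, look for three bands. Skim away the top one, which is rich in abnormal forms. Harvest the second, where 20% meets 30%, without disturbing the damaged cells in the third.

Your worst ejaculates may yield only about a fifth of their sperm. Experience with this procedure is confined to a few horses and partial ejaculates, so do a practice run, repeating your assays on every band and adding viability and morphology.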